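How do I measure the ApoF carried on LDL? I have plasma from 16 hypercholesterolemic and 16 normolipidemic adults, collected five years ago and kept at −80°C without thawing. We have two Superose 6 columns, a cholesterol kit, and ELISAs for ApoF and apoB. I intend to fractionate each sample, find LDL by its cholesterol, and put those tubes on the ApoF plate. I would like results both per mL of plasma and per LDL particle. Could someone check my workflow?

**Best answer:** Assay the later tubes too, and add the ApoF eluting near 96 kDa to the ApoF in the LDL peak.

ApoF slowly leaves LDL at −80°C, even in tubes that have never been thawed, and forms this new peak. After five years, your LDL tubes will probably read near zero in both groups, hiding any real difference. The HDL-associated pool at 470 kDa appears stable, which is why the new peak can be credited to LDL.

1. Measure plasma lipids and reserve some plasma for total ApoF. Then filter at 0.45 µm. The order matters because filtering can remove up to half the triglyceride.
2. Load 250–500 µL onto the two columns in tandem and collect 1 mL fractions.
3. Find LDL by cholesterol and the 96 kDa position with size standards.
4. Assay ApoF in every fraction from before LDL until past albumin. Divide the three peaks at the valleys in the profile.
5. Within each peak, add up concentration times fraction volume.
6. Calculate **original LDL-bound ApoF = LDL-peak ApoF + 96 kDa-peak ApoF**, leaving out the 470 kDa peak. Divide by the plasma volume loaded to get a concentration.
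7. For ApoF per particle, divide the summed amount by apoB across the whole LDL peak, both in moles. Using only the central tubes for apoB inflates the ratio.
8. Confirm that the three peaks together recover about 90% or more of the ApoF loaded.

Keep storage times matched between groups, and report the sum as a reconstruction. The evidence behind it is limited and supports group comparisons better than exact individual values. As a check, run some fresh plasma, which should have no 96 kDa peak.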